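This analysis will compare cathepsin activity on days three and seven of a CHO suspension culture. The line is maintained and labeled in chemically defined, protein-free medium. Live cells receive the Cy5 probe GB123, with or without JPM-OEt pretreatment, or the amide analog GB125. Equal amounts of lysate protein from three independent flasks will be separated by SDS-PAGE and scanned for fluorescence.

We will use the standard analysis. When cells are grown with serum, non-quenched Cy5 probes can label albumin independently of the warhead, leaving a strong 66 kDa band in both active and amide lanes despite SDS. These cultures use protein-free medium, so there is no serum albumin to carry over, and no allowance for it is needed.

We expect an essentially blank GB125 lane and will confirm this on the scan. We will integrate the inhibitor-sensitive GB123 bands, subtract local background, and report the ratio of day seven to day three for each flask.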